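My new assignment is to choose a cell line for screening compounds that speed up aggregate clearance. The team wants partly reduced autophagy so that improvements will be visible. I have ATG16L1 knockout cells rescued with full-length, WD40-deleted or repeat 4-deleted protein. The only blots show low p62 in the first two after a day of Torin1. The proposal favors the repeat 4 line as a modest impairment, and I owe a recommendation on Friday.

A screen for enhancers needs some activity to enhance, and the repeat 4 line may have practically none. An incomplete propeller tends to cripple LC3 lipidation more thoroughly than an absent one, and can cost the protein FIP200 binding while leaving the binding site in place. I could end up discarding useful compounds as inactive.

The domainless line is the likelier partial mutant. Low p62 after a day is compatible with starting several hours late and degrading very little at rest.

Before choosing, I will confirm comparable stable expression and run all three beside the knockout. I need Torin1 samples at 0, 1, 3, 6, 12 and 24 hours, scoring flux as the extra normalized LC3-II that bafilomycin preserves. I also need long-lived protein loss in untreated cells, compared across lines without setting each baseline to one.

If the domainless line proves slow but active, I will screen it while it still trails full-length rescue. Not every laboratory sees such a defect, so Friday's recommendation will depend on that pilot.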